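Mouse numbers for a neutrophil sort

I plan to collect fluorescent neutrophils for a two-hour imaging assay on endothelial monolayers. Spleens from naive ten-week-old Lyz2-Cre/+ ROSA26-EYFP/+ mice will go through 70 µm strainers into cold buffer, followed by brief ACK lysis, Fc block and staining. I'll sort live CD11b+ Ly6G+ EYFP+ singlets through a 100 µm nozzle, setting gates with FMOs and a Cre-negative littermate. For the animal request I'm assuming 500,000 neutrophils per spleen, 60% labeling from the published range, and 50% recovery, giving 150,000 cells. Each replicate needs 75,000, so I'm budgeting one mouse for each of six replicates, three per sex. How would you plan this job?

Working through the numbers, I get 500,000 × 0.6 × 0.5 = 150,000 cells, twice what each replicate needs. The question is whether any input is optimistic enough to erase that margin. As a rough estimate, an adult spleen yields 50 to 100 million leukocytes, of which 1 to 2 percent are neutrophils. That puts 500,000 toward the low end, even allowing for smaller female spleens.

Incomplete recombination is my next concern, since there is only one Cre allele. However, Lyz2 is strongly expressed during neutrophil development, and reporter activation is permanent, so 60 percent seems reasonable to conservative. Monocytes and macrophages will also be labeled, but Ly6G gating excludes them. ROSA26-EYFP can be modest in brightness, and the Cre-negative littermate and FMOs are the right way to separate it from autofluorescence. With the other assumptions unchanged, labeling would have to fall below 30 percent before a mouse came up short.

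Handling could cost cells or activate them, but splenic neutrophils release readily without digestion, and cold buffer, brief ACK lysis and a 100 µm nozzle are suitably gentle. Recovery could drop to 25 percent and still meet the target. I also considered whether bound anti-Ly6G could alter behavior on endothelium. I cannot exclude some effect, but all cells receive the same stain, and antibody-mediated depletion depends on clearance mechanisms largely absent from a monolayer. Two hours is well within the useful life of freshly sorted neutrophils.

I would go ahead as planned with six mice, three per sex, and one per replicate. I am fairly confident that the risk of a shortfall is low, because the twofold margin sits on top of already cautious assumptions.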